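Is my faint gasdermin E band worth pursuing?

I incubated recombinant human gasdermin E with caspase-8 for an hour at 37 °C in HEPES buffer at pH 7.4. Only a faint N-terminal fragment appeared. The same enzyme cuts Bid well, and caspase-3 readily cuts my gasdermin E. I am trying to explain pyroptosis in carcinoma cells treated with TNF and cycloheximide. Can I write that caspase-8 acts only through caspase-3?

Writing that now could dismiss a direct reaction that your buffer underestimates. Dying cells can acidify, and caspase-8 cleaves gasdermin E markedly better at pH 6.5. In acidified cells it appears able to bypass caspase-3. Your controls show that both proteins are functional, but they cannot reveal this, so vary pH before anything else.

1. Prepare 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Bring portions to pH 7.4, 7.0 and 6.5 at 37 °C. Confirm that adding the protein stocks leaves the pH unchanged.
2. Incubate 2 µM gasdermin E with and without 100 nM caspase-8 in each buffer. Remove samples at 0, 30 and 120 minutes.
3. Add two reactions at pH 6.5, one with a caspase inhibitor and one with D270A substrate. Neither should yield the fragment.
4. At pH 7.4 and 6.5, run caspase-8 on Bid and caspase-3 on gasdermin E to check whether the effect is particular to your pair. You now have twelve reactions.
5. Compare the fraction cleaved, f, on one gel. If substrate is well below Km, kcat/Km is approximately −ln(1 − f)/(E × t), with E the active enzyme concentration and t the time. Try more enzyme or dimer-stabilizing salts if every pH gives weak cleavage.
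6. Measure intracellular pH during your treatment and match the assay to it. Knock down each caspase separately, since both cut at Asp270 and give identical fragments.
7. Oppose acidification with about 5 mM ammonium chloride, or impose it during treatment with about 20 mM lactic acid. Hydrochloric acid should reproduce the lactic acid effect, whereas sodium lactate should not. Acid can also boost upstream caspase activation, so only the purified reaction isolates cleavage.

Give the pH with your conclusion. The acid effect has limited support, with no rate constants or established mechanism. It does not mean that caspase-8 equals caspase-3 or that acid alone triggers cleavage. If your cells stay neutral, caspase-3 remains the established route.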